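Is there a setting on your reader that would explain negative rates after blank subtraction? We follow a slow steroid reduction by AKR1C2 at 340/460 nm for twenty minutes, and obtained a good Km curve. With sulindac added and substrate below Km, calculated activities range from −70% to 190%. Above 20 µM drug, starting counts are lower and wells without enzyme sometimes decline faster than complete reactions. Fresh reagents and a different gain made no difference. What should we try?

A reader setting is unlikely to fix this. Sulindac absorbs strongly near 340 nm, lowering your counts, and its photochemistry may add drift. Your Km curve had larger slopes and no drug to interfere. Inhibited and below Km, your enzyme rate is probably smaller than the variation between blanks, so subtraction gives both negative and inflated values. Recalibrating only rescales the signal, so negative rates stay negative.

I would measure the steroid product directly by LC-MS, GC-MS or radiolabel TLC. Keep your reaction conditions, stop with cold acetonitrile below 15% conversion, add an internal standard for MS, extract with ethyl acetate, and include no-enzyme controls.

To confirm the interference, read NADPH with and without sulindac, omitting enzyme. An immediate drop indicates optical interference, while faster decline in repeatedly read wells than in wells read only twice indicates photochemistry.

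To stay on the reader, try S-tetralol oxidation with NADP+, which gives a rising signal. You will need NADPH standards at each dose, and IC50s may differ.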